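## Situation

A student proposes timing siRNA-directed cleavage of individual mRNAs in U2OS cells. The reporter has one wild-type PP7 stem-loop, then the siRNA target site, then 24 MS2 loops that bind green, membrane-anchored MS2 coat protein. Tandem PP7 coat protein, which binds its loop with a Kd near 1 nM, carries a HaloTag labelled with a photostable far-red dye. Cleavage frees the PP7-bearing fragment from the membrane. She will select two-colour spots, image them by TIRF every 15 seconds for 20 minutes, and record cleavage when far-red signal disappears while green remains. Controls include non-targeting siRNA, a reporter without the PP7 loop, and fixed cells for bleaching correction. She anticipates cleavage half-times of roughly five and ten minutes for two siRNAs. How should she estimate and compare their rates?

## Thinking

Let's start with what else could make far-red vanish while green stays. Bleaching could, but she has a photostable dye and a control for it. The whole RNA drifting out of the TIRF field would take both colours. Decay of the cleaved, tethered fragment could hide some events by removing green, although it wouldn't create false ones.

The harder problem is that one loop holds one tandem coat protein, so the entire far-red signal depends on a single noncovalent contact. A nanomolar Kd sounds tight, but what lifetime does it imply? Assuming a typical association rate of one to ten million per molar per second, the off-rate is 0.001 to 0.01 per second. That gives a bound half-life of roughly one to twelve minutes. It's only an estimate, but it overlaps her expected cleavage times, and each departure from an intact RNA could look exactly like a cut.

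Would the controls rescue this? The loopless reporter only tests binding specificity. Fixation crosslinks the protein in place, so fixed cells miss dissociation. Non-targeting siRNA would reveal it, and if losses were irreversible she could subtract that background rate. With a five-minute background half-time, for instance, her true five and ten minutes would appear as 2.5 and 3.3, shrinking a twofold difference to about 1.3-fold.

But free coat protein can rebind. Very fast replacement would hide the gaps, while slower or unlabelled replacement would produce long dark spells that vary with each cell's expression and labelling. Requiring permanent disappearance helps, yet remains ambiguous late in a twenty-minute movie. I think this is a serious risk to both rates, and it is easier to remove than to model.

So I'd have her replace the single loop with a PP7 array, where individual departures barely dim the spot, and confirm that far-red persists in live cells with non-targeting siRNA. Then she should fit survival curves, censoring lost tracks and subtracting the residual control rate, and compare the two rates across independent experiments.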